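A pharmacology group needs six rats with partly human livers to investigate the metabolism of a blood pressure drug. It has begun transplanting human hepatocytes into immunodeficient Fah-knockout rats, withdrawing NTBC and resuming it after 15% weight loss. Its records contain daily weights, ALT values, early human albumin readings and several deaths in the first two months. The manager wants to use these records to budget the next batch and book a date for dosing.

**1. Should the budget simply scale up to cover the current death rate?**

No, because those losses probably reflect late rescue. Liver injury in rats can become fatal before weight signals trouble, which the group can examine by comparing its ALT and weight records. Extra recipients would face the same risk every cycle.

**2. What regimen should the budget assume?**

It should assume predetermined water changes. From maintenance on 5 mg/L NTBC, give intraperitoneal retrorsine (30 mg/kg) two weeks before grafting. One week later, begin repeating seven days on 0.2 mg/L and four on 5 mg/L. The time limit is essential despite the partial protection, since nine-day stretches can halve a cohort. Sick animals get earlier rescue or euthanasia. Evidence is sparse, so fund an untransplanted pilot assessing survival, enzymes and fibrosis.

**3. How many recipients are needed, and when can dosing start?**

Divide six by the product of the surviving fraction and the fraction of survivors adequately engrafted, both estimated under the new regimen. Provisionally allow seven months for roughly one-third repopulation in good recipients, and check albumin before confirming the booking.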